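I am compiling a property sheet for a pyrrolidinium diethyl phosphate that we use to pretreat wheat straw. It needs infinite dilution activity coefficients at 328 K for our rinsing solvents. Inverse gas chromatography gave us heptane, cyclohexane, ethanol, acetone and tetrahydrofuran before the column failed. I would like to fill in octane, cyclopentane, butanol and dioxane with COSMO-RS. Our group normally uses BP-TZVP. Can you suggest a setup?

Plan on using two levels, with BP-SVP-AM1 for octane and cyclopentane and BP-TZVPD-FINE for butanol and dioxane. Your usual setting is likely to make hydrocarbons too low and alcohols around three times too high. BP-SVP-AM1, despite costing least, underestimates hydrocarbons less. FINE handles alcohols, ketones and cyclic ethers well but exaggerates alkanes by something like a factor of ten.

Other groups have had mixed results, so let your five measurements check that assignment.

1. Compute them at all three levels, generating ions and solutes consistently. For the cheapest, optimize with AM1 and then run BP/SVP COSMO single points.
2. Convert separate-ion results to the ion-pair basis by halving, unless that is automatic.
3. Take ln(predicted/measured). Within each family, its mean shows the bias, and the smallest root mean square identifies the level to use.
4. Fill the gaps with those levels, retaining all measured entries.

With one measurement per family, your check is only rough. Label each prediction with its level, and mark the hydrocarbons as uncertain by about twofold.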